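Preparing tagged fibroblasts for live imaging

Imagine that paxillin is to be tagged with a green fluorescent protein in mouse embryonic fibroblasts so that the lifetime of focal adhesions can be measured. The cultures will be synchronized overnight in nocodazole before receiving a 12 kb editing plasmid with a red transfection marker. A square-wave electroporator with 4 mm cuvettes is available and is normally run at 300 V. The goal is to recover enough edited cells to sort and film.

Pretreated cells should start at about 83% of the normal voltage, here 250 V. A program that suits untreated cultures can fail after synchronization: in one embryonic fibroblast line from mice, and possibly others, 300 V with a large plasmid kills the majority of nocodazole-treated cells. At 250 V most survive, and delivery stays efficient.

Expose the culture to 700 ng/ml nocodazole for 15 hours, avoiding longer treatment because viability falls by 18 hours. Collect loose and adherent cells together. Suspend each sample in 250 µl of Opti-MEM with GlutaMAX, and add 20 µg of ethanol-washed plasmid at 2 µg/µl. Deliver two square pulses of 10 ms, separated by 10 seconds.

The benefit is not consistent across laboratories, so the first run should include a 300 V sample and an unpulsed sample, matched for culture, DNA preparation and live cell number. The next day, express survival relative to the unpulsed cells and determine the total number of live red cells. Prepare the imaging line at 250 V if that total is higher there, and at 300 V otherwise.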